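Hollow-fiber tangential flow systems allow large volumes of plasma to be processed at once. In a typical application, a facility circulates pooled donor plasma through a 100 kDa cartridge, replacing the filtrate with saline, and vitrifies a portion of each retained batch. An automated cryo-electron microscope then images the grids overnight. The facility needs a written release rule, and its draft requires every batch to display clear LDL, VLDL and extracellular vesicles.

The draft rule would reject sound batches. Tangential flow reduces membrane fouling, but a 100 kDa cutoff still holds back fibrinogen and immunoglobulins, and albumin removal can remain incomplete. Superimposed through the ice, these proteins form a granular field that conceals LDL much more effectively than VLDL.

Base release on two observations: the ice is thin and vitreous, and VLDL can be distinguished as filled, bilayer-free spheres of approximately 30–80 nm. Allow granularity. Log objects of 18–25 nm as possible LDL without making them a condition of release. Vesicles, typically near 50 nm, appear too sporadically to be required. Set the number of images and the minimum VLDL frequency from pilot counts.

Where sharper views of vesicles or VLDL are needed, use size exclusion on a 35 nm column. This removes much of the LDL together with the protein, so LDL sizing calls for NMR or a trial density isolation.

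Support for this masking is qualitative and comes from one imaging setup. Before crediting extended washing with curing it, compare the visibility of purified LDL in saline with an equal addition to the retentate.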